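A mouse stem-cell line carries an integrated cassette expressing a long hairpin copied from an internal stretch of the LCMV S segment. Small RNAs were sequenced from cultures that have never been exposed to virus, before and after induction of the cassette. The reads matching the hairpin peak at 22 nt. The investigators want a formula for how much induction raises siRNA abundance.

Reads in a size window are the sum of every process that makes RNA of that size. Write the LCMV-matching 21–23-nt count as N = S + T + B, where S is Dicer product, T is G-extended terminal RNA, and B is ordinary breakdown.

The term T arises in infection, probably from viral mRNA 5′ ends. These RNAs carry a non-templated G, appear largely Dicer-independent, and peak at 20 nt with a tail into the window. Since RISC purification retains them, infected samples call for soft-clipped alignment to count T separately while keeping other terminal reads.

Here the cells have never met the virus, and the hairpin contains only internal sequence. There are no viral termini to supply those RNAs, so T = 0. The 22-nt peak supports the usual assumption that B is small, leaving N ≈ S.

The standard size-based count therefore applies. For each library, calculate A = 1,000,000 × N ÷ host miRNA reads, using both hairpin arms. The increase is A after induction minus A before induction.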